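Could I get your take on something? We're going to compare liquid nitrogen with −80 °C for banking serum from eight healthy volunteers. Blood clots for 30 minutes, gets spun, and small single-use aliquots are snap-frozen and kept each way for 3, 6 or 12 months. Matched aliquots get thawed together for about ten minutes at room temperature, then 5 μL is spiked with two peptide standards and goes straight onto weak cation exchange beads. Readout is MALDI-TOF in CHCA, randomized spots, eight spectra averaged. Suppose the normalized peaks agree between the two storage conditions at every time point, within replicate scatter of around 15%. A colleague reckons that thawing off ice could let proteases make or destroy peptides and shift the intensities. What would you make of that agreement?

The obvious reading is that −80 °C preserves this serum peptide profile as well as liquid nitrogen does for up to a year.

Your colleague is right that serum proteases make and destroy peptides. But your matched aliquots thaw together, so any resulting shift is shared by both conditions. To produce false agreement, the thaw would have to erase a real storage difference, for example by degrading the affected peptides completely or driving both samples to the same plateau. That would take extensive proteolysis in ten minutes, during part of which the aliquots are still frozen or cold. This serum has already spent 30 minutes clotting, plus the spin, with its proteases active, so the fastest changes largely happened before you froze it. A short thaw adds modestly to that history, and a peptide depleted over months in storage would still read lower afterwards. Going straight onto the beads leaves little further time for digestion.

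So I'd take the agreement at face value, and I wouldn't repeat anything on ice. For the peptides your cation exchange beads and MALDI detect in healthy serum, the two storage conditions are comparable through 12 months, to the resolution allowed by roughly 15% scatter. Banking your single-use aliquots at −80 °C is fine for this assay.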